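Living chondrocytes change their gene and protein expression during overnight collagenase digestion of cartilage. Compared with cells fixed beforehand, hundreds of proteins differ, mostly upward, and the stress protein HMOX1 is roughly a hundredfold higher. A proteome from freshly isolated cells therefore mixes their biology in the joint with their response to isolation.

**What should I do instead?**

When you do not need living cells, fix the cartilage before digesting it. Lightly fixed tissue still releases its cells, which yield about 7,000 proteins by mass spectrometry.

Fix 1.5 g of cartilage fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. One workable digest is 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation, both at 37°C in high-glucose DMEM with 10% fetal bovine serum. Lyse the washed cells in 5% SDS buffer.

**Does this give me the native proteome?**

Treat it as an approximation. The response of living cells is real, but an untested explanation for some differences is that fixed cells lose protein during digestion. Do not report their copy numbers as native values, and confirm key proteins in undigested tissue.

**What if I want to keep my existing digest?**

Split cartilage from three or four donors, fixing half before digestion and half afterward. Immunoblot equal cell numbers for your targets and HMOX1. If targets consistently differ by over 1.5-fold, fix first and confirm them in undigested tissue, since either half could be distorted. If targets match and HMOX1 is much lower in cells fixed first, keep your digest for those targets, although digestion could have altered both halves. If HMOX1 also matches, fixation may have failed, so compare with undigested tissue.

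**How far does this hold?**

The protein changes are established for human osteoarthritic knee cartilage digested overnight, although most proteins show no clear shift. Similar RNA changes occur even in low oxygen. Run the split comparison for other cartilage sources or tissues. Fixing first is not established as better or worse than shorter digests or transcription inhibitors.

**When is unfixed tissue the right choice?**

Digest unfixed cartilage for culture or functional assays, which need living cells, and for genotyping, which expression changes do not affect. For bulk RNA or matrix proteins, grind frozen tissue and skip isolation. When you need isolated chondrocytes to study the proteins they contained in the joint, fix first and then digest.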